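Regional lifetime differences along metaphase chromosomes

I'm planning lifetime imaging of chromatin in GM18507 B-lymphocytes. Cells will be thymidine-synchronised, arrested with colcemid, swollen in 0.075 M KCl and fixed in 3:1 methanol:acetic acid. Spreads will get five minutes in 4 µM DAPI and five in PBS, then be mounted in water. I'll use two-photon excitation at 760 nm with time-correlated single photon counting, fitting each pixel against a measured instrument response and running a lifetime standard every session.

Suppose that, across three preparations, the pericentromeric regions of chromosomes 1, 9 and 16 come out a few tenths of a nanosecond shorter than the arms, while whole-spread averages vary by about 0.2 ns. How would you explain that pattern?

The locations are a strong clue, because chromosomes 1, 9 and 16 carry the large pericentromeric blocks of constitutive heterochromatin built from satellites II and III. DAPI's lifetime depends on its binding site and immediate surroundings, so these are plausible places for it to differ.

I would first consider whether they simply take up more dye and self-quench. Lifetime is normally independent of concentration, but bound molecules packed closely enough can interact. To explain your pattern as uneven staining, loading would have to be selectively higher at the same three loci in every preparation. Differences in staining or washing are much more likely to shift whole spreads. Any local crowding that recurs at those loci would itself reflect their packing or binding sites, so I doubt that staining variation is the explanation.

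The 0.2 ns variation between spreads is similar in size to your effect, but each block is compared with arms in the same spread, under the same mounting and instrument conditions. A common offset drops out of that comparison.

The remaining question is how much comes from packing and how much from sequence. Satellite repeats offer different minor-groove sites from the arms, and acid fixation removes much of the histone, so lifetime is not a calibrated measure of native compaction. That limits the mechanistic claim without undermining the regional difference.

I would explain the pattern as a real signature of the pericentromeric heterochromatin blocks, where DAPI experiences a different binding environment and decays faster. It is consistent with their distinctive condensation, with satellite sequence potentially contributing. Report the block-minus-arm difference within each spread for each chromosome, and describe it as a property of fixed chromosomes.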